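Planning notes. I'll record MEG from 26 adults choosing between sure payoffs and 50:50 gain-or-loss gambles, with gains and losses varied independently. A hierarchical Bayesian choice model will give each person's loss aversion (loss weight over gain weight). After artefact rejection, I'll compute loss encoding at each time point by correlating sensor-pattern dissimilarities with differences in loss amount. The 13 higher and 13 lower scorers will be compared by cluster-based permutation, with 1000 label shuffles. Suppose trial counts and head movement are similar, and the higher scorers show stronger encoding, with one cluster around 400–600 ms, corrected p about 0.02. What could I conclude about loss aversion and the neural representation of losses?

From the participant's seat, each trial involves reading the amounts, weighing them, choosing and waiting for the next offer. At 400–600 ms, that person is plausibly still evaluating the gamble, so the recording catches the state of interest. Because gains vary independently, sensitivity to loss amount is not simply sensitivity to gain.

One concern is that the median split manufactures a difference. People near the boundary are nearly alike, but separating them mainly costs power. The groups are defined by behaviour, and shuffling their labels remains a valid test. A few extreme participants could carry the effect, so encoding is worth plotting against the continuous score, but splitting does not itself inflate false positives.

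A second concern is that a loss-averse person may already be preparing to reject when a large loss appears. Choice-related activity would then track loss amount. To explain the whole effect, it would have to be prominent this early and more closely tied to losses in the higher scorers. Some contribution is plausible, and adding choice and response time to the dissimilarity model would gauge it. This bears on why the patterns track losses, while leaving the association intact.

The supported conclusion is that more loss-averse participants, as a group, show stronger neural encoding of loss magnitude during evaluation. The difference is most evident around 400–600 ms, although the cluster does not establish its onset or end. The result does not show that stronger encoding causes loss aversion, or that the enhancement is specific to losses without a corresponding comparison for gains.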